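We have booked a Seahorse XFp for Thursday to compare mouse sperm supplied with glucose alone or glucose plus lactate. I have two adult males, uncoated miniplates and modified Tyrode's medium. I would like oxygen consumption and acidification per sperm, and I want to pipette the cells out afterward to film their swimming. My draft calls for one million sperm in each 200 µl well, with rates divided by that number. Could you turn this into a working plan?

Leave the sperm free, but load eight million per well and change your denominator. The XFp reads a temporary 2 µl chamber containing only 1% of an even suspension. Your draft would put just 10,000 sperm there, whereas eight million provides 80,000. Despite the crowding, mixing and waiting restore oxygen between readings, and basal rates should hold for roughly 50 minutes.

1. Prepare cauda sperm at 100 × 10⁶/ml with wide-bore tips, finishing any bicarbonate-dependent capacitation first. Your two males should supply six wells.
2. Dispense 80 µl into six wells, reserving two blanks. Spin at 1,300 × g for one minute in each plate orientation.
3. Remove the supernatant and resuspend in 200 µl of modified Tyrode's containing the appropriate substrates, at pH 7.4 and 37°C, with NaCl replacing HEPES and bicarbonate. Fill the blanks with medium.
4. Equilibrate for 12 minutes, then run cycles of two minutes mixing, one waiting and three measuring. Drop the first two, which are often unstable, and average cycles three to six.
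5. Check that raw oxygen rebounds every cycle and untreated rates stay level. If recovery falls short, mix longer or load fewer cells.
6. For basal respiration, subtract the oxygen consumption left after rotenone and antimycin A at 1 µM each. For glycolysis, subtract the acidification left after 50 mM 2-deoxyglucose, remembering that respiratory CO₂ also acidifies. Keep filming wells free of these drugs.
7. Mix each well afterward and count 10 µl. Calculate rate per sperm = measured rate / (sperm per µl × 2 µl). Using the whole well's count would make the answer about 100 times too small.

Watch for settling, which inflates these values. This load rests on one strain and instrument, so verify it with your mice. Motility after the run is unestablished, so film a time-matched aliquot alongside.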